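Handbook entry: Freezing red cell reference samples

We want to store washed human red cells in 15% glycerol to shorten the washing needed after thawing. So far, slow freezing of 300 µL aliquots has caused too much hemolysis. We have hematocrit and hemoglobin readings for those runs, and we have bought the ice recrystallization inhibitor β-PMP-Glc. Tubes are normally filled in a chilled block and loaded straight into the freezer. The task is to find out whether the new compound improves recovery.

1. **Replace the chilled block with 10 minutes at room temperature.** At 110 mM, β-PMP-Glc can add 10–20 percentage points of integrity after 5–10 warm minutes. After cold incubation or immediate freezing, expect it to fall about as far below glycerol alone. It may need warmth to enter cells or interact with their membranes, although this is unproven.

2. **Compare 0, 5, 10 and 30 minutes, both warm and on ice.** Include a matched glycerol control for each, and stagger additions to keep exposures exact. The benefit declines by half an hour.

3. **Test higher and lower doses.** Halving to 55 mM can also leave cells worse off than the control, so partial exposure cannot be trusted to give partial protection. Doubling can harm too.

4. **Nucleate at −5°C, hold five minutes, and cool at 1°C/min to −40 or −50°C before moving to −80°C.** Earlier transfer speeds freezing, which helps the control and can hide a benefit. Thaw spare tubes before transfer to locate the damage.

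5. **Thaw at 37°C and calculate integrity.** The percentage is 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin]. Hematocrit, entered as a fraction, corrects for the volume occupied by cells.

6. **Select conditions from thawed samples.** An exposure that barely lyses unfrozen cells can still reduce freezing survival, and strong ice inhibition does not guarantee protection.

7. **Measure methemoglobin.** Free para-methoxyphenol, for example, can preserve membranes while oxidizing nearly all the hemoglobin.

The evidence for this timing is limited to one compound in small samples without glycerol removal. Repeat step 2 whenever the compound, cells, volume or cooling rate changes. Passing these checks does not establish suitability for transfusion.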